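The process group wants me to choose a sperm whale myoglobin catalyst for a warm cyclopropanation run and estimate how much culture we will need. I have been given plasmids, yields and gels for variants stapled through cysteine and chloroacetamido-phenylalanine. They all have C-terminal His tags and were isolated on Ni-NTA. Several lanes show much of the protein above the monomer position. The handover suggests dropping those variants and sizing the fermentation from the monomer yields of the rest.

Both my choice and my culture volume depend on whether those monomer yields reflect the designs. They may not. With this electrophile, a His tag and nickel purification can leave variable amounts of oligomer at good sites. If I follow the handover, I could discard our best catalyst and budget around an avoidable loss.

I will therefore remake the candidates, including the apparent failures.

1. I will add a TAA stop upstream of each tag. Cutting the tag off afterward could be too late.
2. I will lyse the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, and apply the clarified extract to SP Sepharose Fast Flow.
3. I will run a linear gradient to 500 mM NaCl in that buffer over 60 minutes at 1 mL/min, leaving out fractions with truncated chains.
4. After concentrating the pool on a 10 kDa filter, I will give it a night at roughly pH 8.5 so that remaining staples can form.
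5. I will move it into 50 mM potassium phosphate, pH 7.0, and measure stapled, open and dimeric protein by gel densitometry beside the parent. A mass 36 Da below the open form will confirm the staple.
6. Where dimer remains, I will use Superdex 75 in the same buffer. I should allow for losing around a quarter to dimer with some designs.
7. I will measure melting temperature, heme content and cyclopropanation activity. A complete staple may add no stability and can cost tenfold in activity.

Only then can I pick a variant. The culture volume will be the mass of catalyst required divided by the recovered mass of active, stapled monomer per liter.

The case against the tag is qualitative, and resin or buffer could be responsible. Carrying one tagged preparation alongside will let me check the difference before we book the fermenter.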